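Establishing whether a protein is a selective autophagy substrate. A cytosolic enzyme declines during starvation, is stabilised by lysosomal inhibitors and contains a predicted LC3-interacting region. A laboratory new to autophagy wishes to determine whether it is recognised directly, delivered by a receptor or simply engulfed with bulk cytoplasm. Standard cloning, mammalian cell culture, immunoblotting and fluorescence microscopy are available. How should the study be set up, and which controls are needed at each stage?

Establish first that the enzyme is degraded by autophagy faster than bulk cytoplasm, then ask how it is recognised. The present observations fit all three routes, and predicted LIRs are often nonfunctional.

1. Confirm the pathway. Follow endogenous enzyme over roughly 0, 2, 4 and 8 hours of starvation, with and without 100 nM bafilomycin A1, in parental and ATG7 or FIP200 knockout cells. Monitor p62 and LC3, and normalise to total protein. Persistent lysosomal loss in knockouts suggests microautophagy or chaperone-mediated autophagy.
2. Test selectivity. Compare mCherry-GFP-tagged enzyme with the tag alone and tagged p62 at similarly low expression, measuring red-only puncta relative to total signal. Delivery matching the tag alone suggests bulk uptake. HaloTag processing offers a good immunoblot alternative.
3. If uptake is selective, test binding to GST-LC3B and GST-GABARAP, with GST and p62 controls. Use purified enzyme, since lysates can supply bridging proteins. Mutate both core LIR positions to alanine, using enzyme activity to check folding. Loss of both binding and preferential delivery supports direct recognition. If delivery persists, test all six ATG8s before dismissing the LIR, since the mutant may still bind some. If it does, try a short deletion of the core and its C-terminal flank, but only outside a folded domain.
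4. If the LIR is dispensable, test p62, NBR1, TAX1BP1, NDP52 and OPTN by co-IP and depletion, combining knockdowns if necessary. Losing the relevant receptor should reduce enzyme delivery while sparing bulk flux, and re-expression should restore it.

Request validated knockout cells with their parental line early, as this can save months.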